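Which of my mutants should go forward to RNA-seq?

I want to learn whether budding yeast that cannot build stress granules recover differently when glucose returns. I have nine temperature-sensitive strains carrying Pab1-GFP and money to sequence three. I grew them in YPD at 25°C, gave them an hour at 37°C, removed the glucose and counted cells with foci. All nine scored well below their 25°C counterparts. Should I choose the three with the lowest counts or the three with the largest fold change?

Best answer: The natural first move is to rank by the drop from 25°C, but that could spend your budget on strains with no granule defect. An hour at 37°C can itself suppress granule formation after glucose removal, even in wild type. Adding a wild type heated for an hour won't rescue the ranking, because real defects disappear when the control is also near the floor. I would repeat the imaging with about 10 minutes of preheating.

1. Pilot the steps below on wild type, with holds of 0, 10, 20, 30 and 60 minutes at 37°C. Calculate induction as the percentage of starved cells with foci minus the percentage of fed cells with foci. Only use a hold that leaves this near its unshifted value. The timings rest on limited evidence, so your own check matters.
2. Grow the mutants and wild type to mid-log at 25°C and split them.
3. Keep one half at 25°C. Resuspend the other in YPD already at 37°C and hold for 10 minutes.
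4. Wash each half into medium with or without glucose, prewarmed to that half's temperature.
5. Image after 10 minutes. Count blind, with at least 100 cells per condition in each of three biological replicates.
6. Test the genotype-by-temperature interaction. Sequence strains that lose substantially more induction on shifting than wild type does.

If wild type makes few granules, shorten or cool the hold. Don't starve for longer, since granules can begin dissolving by 30 minutes and slow mutants get time to catch up.

Some alleles will survive such a brief shift. Retest those that look normal after an hour at a semi-permissive 33°C, or deplete the protein with a repressible promoter and about 2.5 hours of doxycycline. Until you confirm loss of protein or activity, don't use them as evidence that a gene is dispensable.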